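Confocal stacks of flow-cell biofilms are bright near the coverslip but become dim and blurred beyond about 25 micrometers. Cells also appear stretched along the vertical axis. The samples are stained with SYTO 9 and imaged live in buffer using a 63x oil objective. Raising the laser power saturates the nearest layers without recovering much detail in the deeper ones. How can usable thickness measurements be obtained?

The likeliest cause is spherical aberration from focusing an oil objective into buffer, which dims, blurs and stretches the image. More power cannot fix it.

1. Switch to a 40x or 63x water immersion objective, with #1.5 coverslips and the correction collar adjusted. Recovered detail in the same biofilm confirms the cause.
2. If limited to oil, multiply depths by roughly 0.8 to 0.85, calibrating against a buffer-filled gap of known height. Where the top is invisible, report minimum thickness.
3. If dimming persists, suspect scattering or incomplete staining. Ramp power with depth and stain for 30 minutes.

Use a 1 Airy unit pinhole and 0.5 to 1 micrometer steps, taking the coverslip reflection as zero. Fluorescent beads settled onto the biofilm help mark its top.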